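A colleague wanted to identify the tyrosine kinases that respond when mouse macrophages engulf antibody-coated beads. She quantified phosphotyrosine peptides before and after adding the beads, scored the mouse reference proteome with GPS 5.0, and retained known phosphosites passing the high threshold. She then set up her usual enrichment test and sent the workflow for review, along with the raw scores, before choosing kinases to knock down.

Predicted substrate sets grow more alike whenever filtering strips away unshared sites proportionally faster than shared ones. Human GPS 5.0 tyrosine models behave this way, and the overlap joins distant families. Her high threshold could therefore make several knockdown candidates look active on the same evidence. The direction needs measuring in mouse.

She should rebuild the sets at false-positive rates of 15%, 9% and 4%, calculate intersection over union for every pair, and count kinases with any value of about 0.5 or above. Drawing those pairs as a network will show whether they cross families. Starting from 15%, she should choose the setting with the lowest count and adequate coverage.

If overlap climbs with stringency, removing the most connected sites and recalculating will test for a common core. She should also group sites by number of database listings and compare kinases per site at 4% between adjacent groups, using Kolmogorov-Smirnov tests. An upward trend suggests study bias, although that cause is unproven. Kinases that still overlap strongly should go forward as one candidate group.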